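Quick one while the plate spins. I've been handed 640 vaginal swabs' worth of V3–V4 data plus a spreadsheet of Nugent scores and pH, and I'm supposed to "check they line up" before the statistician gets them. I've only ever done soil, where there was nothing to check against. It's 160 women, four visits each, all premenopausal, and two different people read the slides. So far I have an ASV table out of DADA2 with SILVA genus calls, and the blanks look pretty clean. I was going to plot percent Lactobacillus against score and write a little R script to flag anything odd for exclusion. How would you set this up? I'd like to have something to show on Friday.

Your plot is the right start, but flag samples for review and leave exclusions to the statistician, since some disagreement is real biology.

First check IDs, duplicates and read depth, and make sure your Lactobacillus total includes split genera such as Limosilactobacillus. Plot it against Nugent, coloured by pH and faceted by reader. Expect mostly Lactobacillus and pH 4.5 or below at 0–3, mixed anaerobes at 7–10, and scatter between.

Flag scores of 0–3 with under 50% Lactobacillus, and 7–10 with over 50%. List each sample's dominant genus, since the occasional Enterococcus or Staphylococcus community usually scores 0–3 without anything being wrong (Nugent scoring ignores cocci). Check flagged samples against plate position and each woman's other visits for swaps. BLAST the main Lactobacillus ASVs too, because L. iners stains variably and can inflate scores.

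For Friday, bring the plot, agreement by reader and the flagged list, and request blinded rereads of those slides plus some concordant ones.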